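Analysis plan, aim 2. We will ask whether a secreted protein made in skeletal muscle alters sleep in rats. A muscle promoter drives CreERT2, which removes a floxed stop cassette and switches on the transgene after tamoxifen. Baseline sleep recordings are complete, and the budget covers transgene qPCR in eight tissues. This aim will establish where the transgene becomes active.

We will choose the eight tissues after surveying an identically induced fluorescent reporter cross, including intact brain ventricles, alongside Cre-negative and uninduced controls. Choosing by plausibility misses small structures. For example, mouse Ucp1-CreERT2 can recombine in a few choroid plexus cells while target mRNA stays unchanged in hypothalamus, striatum, heart and liver. That evidence is limited, and our driver needs its own survey. Each fluorescent site will be dissected separately and tested for excision of our cassette. Our specificity statement will name every labeled site.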